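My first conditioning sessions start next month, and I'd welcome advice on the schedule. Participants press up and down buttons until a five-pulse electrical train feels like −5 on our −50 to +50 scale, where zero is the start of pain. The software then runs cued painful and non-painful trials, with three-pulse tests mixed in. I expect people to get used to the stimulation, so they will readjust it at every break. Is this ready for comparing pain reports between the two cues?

What stands out is that participants hold the buttons during calibration, while the software controls the tests. That switch, perhaps helped by sensitization from painful trials, can more than cancel your −5 target and the two pulses you removed. Tests you expect to hurt occasionally may hurt on a large majority of trials.

Add a neutral cue of the same kind to calibration, then put some volunteers through the actual schedule. For each cue, divide the number of test ratings above zero by the number of tests. The two fractions should average around 0.5. If they run high, move to −10 or two pulses and check again, since there is no direct evidence for either fix. Make sure your painful train still hurts, adding pulses if needed.

Keep the readjustments, but remember that each one hands control back and renews the bias. If people turn the current up and their ratings follow, suspect that they are overcompensating for any habituation.

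Finally, give both cues an identical test train and compare them within each participant, because the overall pain rate partly reflects calibration.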